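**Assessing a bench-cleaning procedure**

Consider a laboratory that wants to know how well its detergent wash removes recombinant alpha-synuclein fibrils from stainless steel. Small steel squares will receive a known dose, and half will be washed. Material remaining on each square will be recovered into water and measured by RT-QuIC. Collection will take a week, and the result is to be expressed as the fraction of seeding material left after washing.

Most people would freeze each day's samples and read them all on Friday against newly diluted standards. This can distort the answer. There is an RT-QuIC assay in which recombinant fibrils in water give markedly shorter lags after just one freeze–thaw cycle, so that a fresh curve overstates their mass.

Taking a ratio of washed to unwashed samples does not cancel such an error. The shift is greatest at low concentrations, where washed samples should lie, so the two ends of the ratio need not be inflated equally. The design should instead give standards and samples a common history.

1. Choose one handling scheme. Either assay each day's samples unfrozen against fresh standards, or freeze a full standard series beside them. Neither is known to be superior.

2. Prepare tenfold standards in the liquid that the samples will contain. For washed squares, use water recovered from fibril-free squares washed in the same way, so that any detergent residue is represented. Do the equivalent for unwashed squares.

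3. Before relying on storage, divide standards of 50 pM and 50 nM final in two. Freeze and thaw one portion of each by the intended method, keeping tubes, mixing and time in the liquid state equal. The known effect concerns unsonicated wild-type fibrils frozen in liquid nitrogen and thawed at room temperature, so other conditions call for this test.

4. Run all portions in triplicate on a single plate with unseeded controls.

5. If frozen and unfrozen lags differ beyond the spread of replicates, repeat on another day and work with fresh material. If they match, allow one freeze and recheck stored aliquots against fresh dilutions.

6. Read each sample from its matching curve, then divide the washed estimate by the unwashed estimate.

This laboratory has yet to test its freezing method, so it should move collection to a single day and assay everything unfrozen against standards diluted that day.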